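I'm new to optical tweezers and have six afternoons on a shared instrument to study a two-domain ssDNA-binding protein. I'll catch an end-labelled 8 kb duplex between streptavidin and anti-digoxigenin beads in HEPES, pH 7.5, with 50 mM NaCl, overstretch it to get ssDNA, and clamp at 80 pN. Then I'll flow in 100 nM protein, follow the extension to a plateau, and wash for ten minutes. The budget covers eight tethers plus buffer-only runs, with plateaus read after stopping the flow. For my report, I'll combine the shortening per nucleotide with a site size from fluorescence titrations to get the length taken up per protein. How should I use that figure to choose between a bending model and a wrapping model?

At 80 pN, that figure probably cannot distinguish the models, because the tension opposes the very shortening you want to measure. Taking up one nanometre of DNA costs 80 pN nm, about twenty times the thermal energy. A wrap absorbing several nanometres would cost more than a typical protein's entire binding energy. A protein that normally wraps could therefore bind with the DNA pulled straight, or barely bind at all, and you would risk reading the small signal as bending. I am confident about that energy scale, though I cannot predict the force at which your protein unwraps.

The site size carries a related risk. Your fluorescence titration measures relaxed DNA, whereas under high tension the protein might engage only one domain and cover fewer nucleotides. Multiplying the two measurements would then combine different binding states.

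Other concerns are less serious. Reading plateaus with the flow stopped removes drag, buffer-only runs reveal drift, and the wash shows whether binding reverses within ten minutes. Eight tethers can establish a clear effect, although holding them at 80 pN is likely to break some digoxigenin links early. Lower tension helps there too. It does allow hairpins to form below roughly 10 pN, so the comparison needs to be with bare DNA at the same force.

Before choosing forces, though, ask what the tether actually contains. Where does the second strand go when you overstretch? Nothing in your protocol removes it, so it may remain attached, peeled and slack. A protein with two domains might link it to the taut strand. The two would then share the tension, each would stretch less, and the tether would shorten without any bending or wrapping. Standard ssDNA elasticity gives about 0.60 nm per nucleotide at 80 pN and 0.55 at 40 pN, so complete sharing could mimic 0.05 nm per nucleotide of compaction. Your protein may not bridge strands, but lowering the clamp would not exclude it.

Do not convert the melted-duplex signal into length per protein. Put both labels on one strand, digest the other with an exonuclease, and confirm that the bare tether follows the ssDNA curve. Then compare bare and coated tethers at about 10, 20 and 40 pN, and judge the models from how that shortening depends on force.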